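Seeing the correct mass, you might declare a sulfamide made from two amino esters pure. But prolonged heating with base can scramble its stereocentres, probably by reversible proton removal, and the resulting isomers all weigh the same.

Likewise, you might trust a pure quinoline N-oxide to stay itself in a protein crystal. Its oxygen can migrate to carbon, probably under the X-rays, again without changing the mass. Each procedure seems to create isomers before anyone identifies the product.

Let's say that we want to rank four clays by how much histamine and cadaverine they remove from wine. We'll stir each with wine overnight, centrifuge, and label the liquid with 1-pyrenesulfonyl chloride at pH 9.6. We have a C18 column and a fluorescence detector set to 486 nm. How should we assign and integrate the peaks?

We too transform our molecules before seeing them, which can multiply their forms. Labelling takes the place of heat or radiation, and histamine is the susceptible compound. If some of it hides under cadaverine, a clay that removes only histamine will seem to remove both.

Fully labelled histamine can in fact give three widely separated peaks of the same doubly labelled mass, each with the excimer fluorescence of paired pyrenes. Linear polyamines give just one. Here we needn't prevent the extra forms, provided that we find them. Run histamine alone against a blank, and mark everything that grows with concentration. Resolve the peak just after cadaverine to at least 1.5, then add up histamine's areas for standards, untreated wine and treated wine.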